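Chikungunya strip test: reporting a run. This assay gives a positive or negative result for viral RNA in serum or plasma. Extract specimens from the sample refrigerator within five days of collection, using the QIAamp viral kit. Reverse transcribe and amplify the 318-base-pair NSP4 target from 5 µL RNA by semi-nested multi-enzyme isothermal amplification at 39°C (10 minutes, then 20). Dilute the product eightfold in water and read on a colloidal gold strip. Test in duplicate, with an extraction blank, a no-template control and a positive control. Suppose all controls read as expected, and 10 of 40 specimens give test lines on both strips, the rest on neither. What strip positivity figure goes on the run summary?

A test line forms when doubly labelled amplification product bridges the gold particles and the capture reagent. Primer-probe artefacts or carried-over amplicon could therefore produce a line without viral RNA. If they accounted for these positives, however, lines would also be likely in the blanks or scattered among single duplicates. Clean negative controls and complete agreement across 40 pairs make that explanation unlikely.

RNA degradation before extraction could instead hide a signal. These specimens were refrigerated, though, and RNA inside virions is reasonably stable for several days in the cold. Acute specimens usually exceed the detection limit by orders of magnitude, so a modest loss would affect only borderline samples. Such samples tend to give discordant duplicates, and none appeared. The figure requested also describes the observed strip results, which are unambiguous.

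The run summary should record 25% strip positivity, or 10 of 40 specimens, with 30 negative, no discordant duplicates and all controls valid.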